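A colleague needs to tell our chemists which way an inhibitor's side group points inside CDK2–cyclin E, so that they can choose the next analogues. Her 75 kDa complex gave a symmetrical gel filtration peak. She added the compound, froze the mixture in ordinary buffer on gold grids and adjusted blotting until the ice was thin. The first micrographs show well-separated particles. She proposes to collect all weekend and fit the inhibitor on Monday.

The ligand pose depends on something she has not checked, which is the range of particle views. Small CDK–cyclin complexes can nearly all lie the same way, probably against the air–water interface, however clean their gel filtration profile. Density then smears along that viewing direction, and a wrong pose may fit as well as the right one. Tilting later recovers only part of the missing information.

She should refreeze with a short, lysine-rich cryo-EM additive peptide, choosing the 21-residue one that resembles the amino terminus of cyclin B1. On ice, she should combine 0.4 mg/mL complex, inhibitor and 200 µM peptide, and prepare a matching aliquot without peptide. She should then record at least 500 movies of each, refine in 3D, and compare angular distributions and directional resolution. Only a grid with broad coverage and unstreaked density deserves the weekend.

The additive has been tried on very few complexes, so her control matters. Before advising the chemists, she should also consider whether any unexplained density is peptide, particularly in substrate-binding grooves.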